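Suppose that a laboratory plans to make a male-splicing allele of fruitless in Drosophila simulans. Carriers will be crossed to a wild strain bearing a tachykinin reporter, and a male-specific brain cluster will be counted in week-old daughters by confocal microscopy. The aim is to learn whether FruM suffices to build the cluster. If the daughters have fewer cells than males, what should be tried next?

The design tests an engineered allele against only one of its possible partners. A partial result then has two readings: the gene can do only part of the job, or that pairing reveals only part of what it can do. Repeating the cross cannot separate them.

Here the partner is the wild strain's intact fru. If it matters, the count will be low, and the laboratory may go looking for a second gene that isn't needed. There is reason to suspect this. In D. melanogaster females, one copy of fru^M specifies the male Tk-GAL4 neurons fully over the fru^4-40 deficiency, but incompletely over wild type. The mechanism is unknown, so the same outcome in D. simulans cannot be assumed.

The next step is therefore to obtain or make a comparable deficiency and place the male-splicing allele over it. Count both kinds of female separately, beside ordinary females, wild-type males and males carrying the deficiency. Keep labeling tools outside fru, since a knock-in can weaken the gene, as fru^FLP does. Recovery would point to the allele combination. Turn to doublesex if the shortfall persists over the deficiency.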